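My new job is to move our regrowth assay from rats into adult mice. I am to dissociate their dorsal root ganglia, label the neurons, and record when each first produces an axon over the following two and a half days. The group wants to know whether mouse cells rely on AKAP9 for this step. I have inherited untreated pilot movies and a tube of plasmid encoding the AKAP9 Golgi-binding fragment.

The length of these movies decides my tool. In rat neurons, the fragment serves for 24–36-hour readouts but later harms viability, so I could mistake dying cells for arrested ones. I will instead nucleofect BFP-marked Cas9 with mouse AKAP9 guides before plating, alongside a non-targeting control. Knockout acts quickly enough in rats, but I cannot assume that for mice. I will therefore stain for AKAP9 at 48 hours and check that survival matches controls. Then I will calculate the share of living, initially axonless, BFP-positive neurons that initiate, listing deaths separately.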